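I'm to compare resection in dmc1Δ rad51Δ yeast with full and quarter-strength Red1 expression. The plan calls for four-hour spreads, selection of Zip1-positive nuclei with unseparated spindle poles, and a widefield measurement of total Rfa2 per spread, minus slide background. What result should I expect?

Low-Red1 cells escape arrest, but the staging criteria already exclude nuclei that have left prophase.

What bothers me is treating everything that lights up as one substance. An inclusive count runs high whenever something else qualifies. Mycobacterial counts from stagnant tap water do this, because other bacteria survive the disinfectant step and form colonies too.

My impostors are large RPA clumps in DAPI-poor regions, which need no resection and are seen more often as Red1 declines. I expect brighter low-Red1 nuclei, partly from longer tracts and partly from clumps, in unknown proportions.

Total Rfa2 thus won't tell me how much more DNA is resected. I'll request rad50S versions of both genotypes, to see what breaks alone produce, and fix size and DAPI cutoffs on them. Then I'll tally clumps blind in at least 100 nuclei each, measure foci and tracks outside them, and test tract length physically with a hotspot Southern blot.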